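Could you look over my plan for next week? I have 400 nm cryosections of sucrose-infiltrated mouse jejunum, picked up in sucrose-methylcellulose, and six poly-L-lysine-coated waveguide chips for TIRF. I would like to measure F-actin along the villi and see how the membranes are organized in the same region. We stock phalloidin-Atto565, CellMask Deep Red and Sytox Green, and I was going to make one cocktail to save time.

Use your chips as three pairs carrying adjacent sections, with phalloidin on one member and CellMask on the other. The cocktail would risk dense surface spots that inflate your actin readings. They come from combining the stains, so buying the Atto647N conjugate would not help.

Clear the pickup medium with three 10-minute PBS washes at 37 °C, because leftovers hide binding sites. Incubate for 15 minutes at room temperature in either phalloidin (about 1:100 in PBS) or CellMask (1:2,000). Using separate dishes, wash twice for 5 minutes. Give every chip Sytox Green at 1:500 for 10 minutes, wash twice more, and mount.

Expect the membrane chips to glow at first, as CellMask sticks to them. Run the laser through the waveguide until that glow settles, after which the tissue signal generally holds for over five minutes.

Match villi by their nuclei, without claiming fine colocalization. This advice rests on limited observations, so confirm that your actin traces the brush border and the surrounding waveguide has no spots.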